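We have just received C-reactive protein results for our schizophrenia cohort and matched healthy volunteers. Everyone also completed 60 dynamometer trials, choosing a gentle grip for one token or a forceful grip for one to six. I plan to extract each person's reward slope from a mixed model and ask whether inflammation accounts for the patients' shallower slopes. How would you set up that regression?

First find out what makes those slopes shallow. Anyone who always picks the forceful grip has a flat choice curve, and such people can be roughly three times as frequent among patients. They lift the low-reward average and can conceal reduced high-reward effort in the others. Normal random effects may describe them poorly, so their extracted slopes could mislead your regression.

1. Plot individual curves, marking always-hard and always-easy participants separately.
2. Tabulate each type by diagnosis and apply Fisher's exact test. The imbalance does not appear in every cohort, so this check matters.
3. Fit your choice model to everyone and again to flexible responders, naming the primary fit beforehand. Give both sets of group contrasts, with intervals, at each reward and for high minus low.
4. Compare flagged and other participants on symptoms and calibrated force, accounting for diagnosis.
5. Run the inflammation regression in both samples.

Dropping people for their choices shifts the means mechanically. If the answers diverge, present the frequency of inflexibility and the results among flexible responders as separate findings.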